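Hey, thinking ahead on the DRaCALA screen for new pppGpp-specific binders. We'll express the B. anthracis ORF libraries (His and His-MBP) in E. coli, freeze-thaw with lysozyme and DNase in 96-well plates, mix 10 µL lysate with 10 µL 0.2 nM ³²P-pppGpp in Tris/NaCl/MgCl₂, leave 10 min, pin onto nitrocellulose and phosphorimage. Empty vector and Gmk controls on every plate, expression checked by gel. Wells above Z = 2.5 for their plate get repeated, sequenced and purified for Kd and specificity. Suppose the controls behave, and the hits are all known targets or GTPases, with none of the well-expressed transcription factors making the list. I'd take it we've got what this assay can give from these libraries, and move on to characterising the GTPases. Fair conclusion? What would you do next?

Would well-behaved controls show that a modest, selective binder could reach your cutoff? Gmk shows that a strong binder is detectable, and the gel shows that protein was made. Empty vector measures the background, but steady binding by host proteins simply looks like a normal baseline. None of them tests sensitivity near Z = 2.5.

That matters because you are screening crude lysate without competitor. Host GTP-binding proteins can capture pppGpp, and the overexpressed GTPases on your hit list widen their plates' spread. A selective transcription factor could sit just under the threshold with every control passing, and your follow-up would never touch it. Unlabelled GTP should compete away much of that signal while sparing selective sites.

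Before calling the libraries exhausted, I would rescreen every well of both with about 100 µM GTP. Compute Z separately for each plate and condition, and take hits from either pass forward to purified-protein binding curves.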